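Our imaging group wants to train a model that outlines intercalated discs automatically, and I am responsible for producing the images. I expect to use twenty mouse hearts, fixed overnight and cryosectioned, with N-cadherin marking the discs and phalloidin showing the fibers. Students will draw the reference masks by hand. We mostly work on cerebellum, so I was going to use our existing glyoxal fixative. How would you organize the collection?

Start by replacing the cerebellum fixative, since brain formulas commonly include acetic acid. When mouse heart spends a night in 3% glyoxal, the presence of 0.8% acid leaves N-cadherin with severalfold poorer signal-to-noise. That holds for at least one antibody, and it erases glyoxal's lead over overnight paraformaldehyde. Discs that your students cannot see will be marked as background, and the model will learn those mistakes however many images you supply.

Your second channel is affected too. With acid as the sole additive, automated sarcomere organization scores from phalloidin fall severalfold. The stronger brain mixture of 9% glyoxal and 8% acetic acid is no solution, as it stains poorly and shrinks fibers relative to paraformaldehyde.

1. For each 100 mL of fixative, measure out 92.5 mL of PBS and 7.5 mL of 40% glyoxal. Put in no acetic acid. Leave ethanol out as well, though including it at 20% would cost only around 10–30% of signal-to-noise.
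2. Perfuse the hearts, then immerse them overnight at 4 °C.
3. Give them successive nights in 15% and 30% sucrose before freezing and sectioning.
4. For permeabilization, a serviceable choice is PBS with 0.5% Triton X-100 and 0.2% Tween-20 for one hour. Then block and apply both stains.
5. Acquire unsaturated images at a constant pixel size and similar depth, covering several regions and fiber orientations.
6. Have two students independently outline a shared subset, and agree on rules for ambiguous discs before they annotate the rest.
7. Separate training and test images by heart, so that neighboring sections cannot appear on both sides. Record the fixation conditions with the dataset.

Build the training set from hearts fixed in plain glyoxal, and keep your existing recipe for the cerebellum.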